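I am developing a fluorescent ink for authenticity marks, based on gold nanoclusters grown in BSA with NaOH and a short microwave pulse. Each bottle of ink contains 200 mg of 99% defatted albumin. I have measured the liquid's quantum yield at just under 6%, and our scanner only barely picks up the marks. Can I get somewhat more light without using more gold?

Probably, yes. Keep that high purity, which matters most. However, your clean albumin lacks the bound fatty acids that help clusters emit. Stir six palmitic acid molecules per albumin into each freshly synthesized bottle: 6 × 200 mg × 256/66,400 gives 4.6 mg, or about 310 µL at 15 mg/mL in ethanol. Expect the liquid's yield to rise by around a quarter. Buying equally pure, non-defatted BSA offers a smaller gain without additives. The benefit in dried ink is untested, so scan marks alongside same-age controls given only ethanol.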